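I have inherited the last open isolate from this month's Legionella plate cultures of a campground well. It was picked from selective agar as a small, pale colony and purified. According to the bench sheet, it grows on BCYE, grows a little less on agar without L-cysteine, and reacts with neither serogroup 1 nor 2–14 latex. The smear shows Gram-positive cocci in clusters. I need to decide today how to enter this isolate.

Could I be discarding a real Legionella pneumophila? That risk arises when an otherwise typical isolate grows thinly without cysteine and misses both latex reagents, since some environmental strains fail the two tests together. I would then record it as presumptive and request mip qPCR or MALDI-MS.

But this culture consists of Gram-positive cocci, and legionellae are Gram-negative rods. The exception cannot apply, so further identification would not change my decision. I will enter this isolate as not Legionella and finish the worksheet normally.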